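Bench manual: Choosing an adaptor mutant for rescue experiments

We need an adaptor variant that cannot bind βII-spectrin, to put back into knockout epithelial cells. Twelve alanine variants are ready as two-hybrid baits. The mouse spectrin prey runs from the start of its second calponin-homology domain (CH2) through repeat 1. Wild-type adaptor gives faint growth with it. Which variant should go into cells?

1. Postpone choosing, because a faint baseline makes mild defects look like complete losses. Intact CH2 retains a first helix that can suppress binding even without CH1.
2. Build residues 185–411, which lack that helix, and compare with 169–411 across 0–200 mM 3-aminotriazole to see whether wild-type signal strengthens.
3. If it does, check a similarly truncated paralogue for stickiness, then rescreen the variants against 185–411.
4. Choose a normally expressed variant that still fails. Test its function in cells, since the interaction may be dispensable there.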